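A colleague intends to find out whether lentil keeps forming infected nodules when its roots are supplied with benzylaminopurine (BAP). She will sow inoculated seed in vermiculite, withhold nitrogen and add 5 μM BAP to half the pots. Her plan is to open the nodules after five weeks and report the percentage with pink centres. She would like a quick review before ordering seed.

Pink tissue indicates infection only so long as uninfected structures don't turn pink too. In chickpea on BAP they do: pseudonodules form without rhizobia and colour as they mature, although this has been seen rather than measured. Whether lentil behaves likewise is an open question.

She should add uninoculated BAP pots and run solvent controls with and without inoculum. Once structures mature, she should halve them, note the colour and stain several, using 3% agarose for embedding, 100 μm sections and 0.05% toluidine blue at pH 4.4. In chickpea, infected cells are big and dark purple, and pseudonodule cells are smaller with unstained contents. Her inoculated solvent plants will supply the lentil reference. Apparent infection in uninoculated pots calls for testing isolates on sterile-grown lentil, then correcting any contamination and repeating.

Why would an uninfected structure be pink? That isn't known. Cytokinin itself triggers the growth, but the pigment is unidentified and can't be assumed to be leghaemoglobin.

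She should keep her colour score if only infected nodules are pink, and otherwise score by sections.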